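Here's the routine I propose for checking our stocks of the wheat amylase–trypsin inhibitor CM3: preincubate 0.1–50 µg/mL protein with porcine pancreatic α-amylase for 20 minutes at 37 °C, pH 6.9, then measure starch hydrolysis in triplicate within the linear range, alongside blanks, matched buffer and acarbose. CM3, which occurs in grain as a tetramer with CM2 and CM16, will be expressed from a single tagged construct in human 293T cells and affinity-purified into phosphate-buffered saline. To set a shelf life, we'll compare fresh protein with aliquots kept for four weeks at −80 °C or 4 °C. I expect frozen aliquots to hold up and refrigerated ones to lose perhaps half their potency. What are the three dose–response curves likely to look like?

The assay registers how fast porcine amylase digests starch, so I can only see storage damage if fresh CM3 slows that enzyme to begin with. At roughly 16 kDa, 50 µg/mL is about 3 µM, which is ample for a tight inhibitor. The preincubation, pH and linear range look suitable, and matched buffer covers any effect of the saline.

What will actually be in the tube? In grain, CM3 works in a tetramer with CM2 and CM16, and strong amylase inhibition depends on that assembly. A single construct in 293T cells supplies neither partner. Mammalian cells may form the disulfides correctly, but good folding cannot replace missing subunits. The enzyme is also a doubtful match, since the tetramer acts mainly on insect amylases, while wheat's strong inhibition of mammalian amylases comes largely from the dimeric inhibitors. I therefore expect little activity even from perfectly intact CM3.

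Would the controls reveal this? Acarbose shows that the enzyme can be inhibited, but says nothing about whether CM3 can inhibit it. Intact and degraded stocks could both give full starch hydrolysis, and their agreement could be mistaken for stability. A slight dip at the top dose could be weak binding or a purification contaminant, and would hardly let me resolve a twofold loss of potency.

So I expect three nearly flat, overlapping curves close to 100% enzyme activity for the fresh, frozen and refrigerated protein, probably with no measurable IC50. The refrigerated stock might well deteriorate, but this assay is unlikely to show it.

I would not set a shelf life with this routine. I would instead compare the three stocks in an assay of the activity the CM3 is being made for, first confirming that fresh protein gives a clear dose response before starting the four-week clock.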